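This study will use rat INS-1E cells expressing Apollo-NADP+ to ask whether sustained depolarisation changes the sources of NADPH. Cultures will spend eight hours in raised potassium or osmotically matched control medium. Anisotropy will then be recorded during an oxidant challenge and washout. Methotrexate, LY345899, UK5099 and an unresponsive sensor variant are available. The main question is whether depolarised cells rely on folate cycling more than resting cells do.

The primary comparison will use methotrexate added only for the last of the eight hours. Continuous exposure can also inhibit NAD kinase and may prevent stress from expanding the NADP+ pool, giving a false negative. The stress will not be shortened, because the adaptation may need time.

1. Run a pilot to establish doses, timing and the likely size of the deficit, since zebrafish glibenclamide settings may not transfer. Set the number of independent cultures from it.

2. Assign depolarised and resting cultures to final-hour methotrexate or vehicle. Add depolarised arms with eight-hour methotrexate, final-hour LY345899 and final-hour UK5099. Stagger dishes to preserve every interval.

3. Record five minutes of baseline, five of diamide and ten of washout. Confirm that oxidation levels off and resting cells recover within about five minutes.

4. Compare the depth and speed of the diamide drop, since differences may indicate unequal delivery. Verify that the unresponsive sensor stays flat, and compare absolute baselines.

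5. Fit each phase separately. Leave the recovery endpoint free, because forcing a return to baseline makes incomplete recovery look slow.

6. With r as anisotropy, calculate the primary outcome, plateau shift = r(20 min) − r(5 min).

7. Calculate half-time as the time from the start of washout until r is midway between its oxidised level and that culture's own plateau. UK5099 should lengthen it. An unchanged half-time with methotrexate will not count against a folate contribution.

8. Estimate the methotrexate-minus-vehicle difference in plateau shift for each medium, and test their interaction with culture as the replicate. A deficit specific to depolarised cells will support folate recruitment, especially if LY345899 agrees.

9. Report the continuous arm separately. Loss of the deficit there would fit the NAD kinase explanation, but that explanation is inferred from sensor responses, and we will measure NADP pools before claiming it.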